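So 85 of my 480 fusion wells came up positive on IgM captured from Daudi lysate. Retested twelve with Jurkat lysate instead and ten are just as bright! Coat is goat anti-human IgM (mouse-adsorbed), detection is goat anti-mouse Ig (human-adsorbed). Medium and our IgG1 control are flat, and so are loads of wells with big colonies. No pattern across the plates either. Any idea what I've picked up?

My best bet is mouse IgM caught directly by your goat coat. Jurkat makes no IgM, so those ten signals don't depend on human IgM, and your flat wells argue against a general reagent problem. The order depends somewhat on your immunogen:

1. They may simply be IgM secretors. Anti-human IgM can bind mouse IgM even after adsorption, probably because the µ chains share epitopes and the adsorbent is mostly IgG. Your conjugate then detects it whatever its specificity, while medium and IgG1 stay flat. An Fcγ-specific anti-mouse conjugate should remove these and polyreactive IgMs from the screen. Protein G-HRP also works, but may miss weak IgG hits and needs an F(ab')2 coat because it binds intact goat IgG.
2. They may recognise goat Ig or a bovine protein. Anti-goat is especially likely if the immunogen was purified on a goat antibody, while BSA or FCS carried into the mice can give antibodies to the blocker. Change the capture species or blocker, or compete them out with 2 to 5% goat serum if they're anti-goat.
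3. They may recognise a shared cell protein that sticks to the plate. This becomes likelier if you immunised with cells or crude lysate. Screening on purified IgM avoids it.

Isotype the twelve and run them on coat plus Daudi, coat plus Jurkat, coat plus lysis buffer, irrelevant goat IgG, and blocker alone. Include an irrelevant mouse IgM at a supernatant-like concentration, since cross-reactivity varies between antisera.

Binding to the anti-IgM coat without lysate, but not to irrelevant goat IgG, suggests mouse IgM capture, particularly if the IgM control does the same. Binding to both goat antibodies but not blocker means anti-goat. A need for lysate points to a cell component, and signal everywhere means anti-blocker or polyreactive antibody, which a different blocker should help separate.

Don't write off the fusion. If the other two remain Daudi-positive, that rate would give you roughly 14 candidates, though twelve is a small sample. Rescreen all 85 on Daudi and Jurkat side by side now, ideally with both your current conjugate and an IgG-specific detector. Keep them fed, then freeze and subclone those that clearly prefer Daudi. Confirm on purified human IgM and IgG to separate anti-µ from anti-light chain. Any that recognise only Daudi IgM could be anti-idiotypes. If you want IgM-class antibodies too, test those wells on directly coated human IgM, since the goat coat would catch real binders and irrelevant ones alike.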